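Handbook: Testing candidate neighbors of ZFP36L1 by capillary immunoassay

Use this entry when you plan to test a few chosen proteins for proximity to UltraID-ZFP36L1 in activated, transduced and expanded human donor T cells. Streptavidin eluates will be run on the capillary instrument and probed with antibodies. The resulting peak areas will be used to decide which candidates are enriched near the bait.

1. Verify that the fusion is expressed. Extra biotin cannot rescue absent ligase.
2. Plan for overnight labeling. The 50 µM, 10-minute pulse used in FLYRD18 cells does not clearly label these T cells. The explanation is unsettled, but the shortfall arises before samples reach any instrument.
3. Prepare UltraID-GFP cells as the reference, since this control gives more specific bands than free UltraID.
4. Keep biotin in the growth medium; about 50 nM is workable. It may cause background labeling, so reserve transduced cultures that get no extra biotin.
5. **Add 500 µM biotin for 16 hours at 37°C.** This is the step that makes labeling detectable. Match DMSO and activation state across cultures so that neither masquerades as enrichment.
6. If timing matters, pilot windows of 2 to 3 hours in separate cultures, starting at 500 µM. These are usable for mass spectrometry, but the best dose is unresolved.
7. Wash away free biotin, which competes for the beads, then lyse and capture. Pursue candidates enriched over both controls.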